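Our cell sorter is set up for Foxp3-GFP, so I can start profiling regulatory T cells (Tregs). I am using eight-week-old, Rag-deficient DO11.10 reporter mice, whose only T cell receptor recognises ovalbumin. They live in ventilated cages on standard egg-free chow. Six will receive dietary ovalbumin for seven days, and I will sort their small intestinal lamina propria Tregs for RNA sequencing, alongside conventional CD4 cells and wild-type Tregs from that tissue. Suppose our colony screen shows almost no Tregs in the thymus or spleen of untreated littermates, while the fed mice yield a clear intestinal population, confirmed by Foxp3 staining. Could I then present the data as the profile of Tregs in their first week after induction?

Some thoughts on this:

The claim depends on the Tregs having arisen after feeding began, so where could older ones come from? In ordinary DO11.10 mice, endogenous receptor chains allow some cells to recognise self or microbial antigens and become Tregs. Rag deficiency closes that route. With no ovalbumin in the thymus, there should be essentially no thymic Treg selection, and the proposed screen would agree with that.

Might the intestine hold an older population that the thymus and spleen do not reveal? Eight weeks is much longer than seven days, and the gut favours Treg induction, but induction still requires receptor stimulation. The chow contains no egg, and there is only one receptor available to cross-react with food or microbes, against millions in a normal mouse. Yet one receptor can recognise many peptides, and food and bacteria offer an enormous variety. Would the screen notice such a cross-reaction? Cells converted in the gut could stay there, leaving the thymus and spleen nearly empty either way.

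That establishes a gap in the evidence, but whether cells really occupy it could only be found out by experiment. These mice can carry a substantial intestinal Treg population without ever receiving ovalbumin, sometimes at a higher frequency than wild-type mice. Cross-reaction is the suspected cause. The evidence is thin and laboratories differ, so this colony needs its own measurement. Any older cells would pass both the GFP sort and the Foxp3 stain.

So those results would not yet justify the label. First examine the small intestinal lamina propria of untreated littermates on the same chow, recording Treg numbers as well as percentages. If they are negligible beside the fed mice, the description is reasonable. Otherwise, transfer marked, naive Foxp3-negative cells before feeding and profile the Tregs they produce.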